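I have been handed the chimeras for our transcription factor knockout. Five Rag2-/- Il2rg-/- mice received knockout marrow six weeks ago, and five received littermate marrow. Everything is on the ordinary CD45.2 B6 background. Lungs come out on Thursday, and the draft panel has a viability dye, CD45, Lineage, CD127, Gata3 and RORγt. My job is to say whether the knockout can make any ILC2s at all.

A few Gata3-high cells won't settle this. These hosts can retain immature Lineage- CD127+ lung cells, some Gata3-high, and CD45.2 cannot separate them from the graft. Not every lab sees them, so I'll stain our own untransplanted hosts, identically conditioned, alongside.

The host cells lack ST2 and CD25, so I'll add both and require them within the Lineage- CD127+ Gata3-high RORγt- gate. That final gate must be essentially empty without marrow and well populated with littermate marrow. Knockout counts clearly above background mean yes. Gata3-high cells lacking those markers stay inconclusive until I sort and genotype them.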